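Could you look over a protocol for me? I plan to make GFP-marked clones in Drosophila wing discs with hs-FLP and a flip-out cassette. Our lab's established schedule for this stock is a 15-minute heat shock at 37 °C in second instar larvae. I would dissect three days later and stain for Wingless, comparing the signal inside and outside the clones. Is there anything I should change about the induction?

Keep your schedule. Pulse temperature becomes an issue when cells must start something together. In salivary glands of late third instar hsp70-CycE; SuUR larvae, 37 °C scatters S-phase entry, whereas 30 minutes at 35 °C has all nuclei replicating by 90 minutes. Your readout, however, is a permanent recombination event scored three days later. A clone that arises an hour after its neighbor is just as useful for comparing Wingless staining. Give the usual 15 minutes at 37 °C, return the vials to their rearing temperature, and dissect on day three.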